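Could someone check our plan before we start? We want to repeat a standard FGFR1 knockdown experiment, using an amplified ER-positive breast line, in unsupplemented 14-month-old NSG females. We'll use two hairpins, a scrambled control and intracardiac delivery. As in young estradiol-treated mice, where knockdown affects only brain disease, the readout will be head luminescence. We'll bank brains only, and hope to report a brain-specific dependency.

Best answer: You have chosen which tissues to keep from the way these cells behave in another host. But what a cell depends on, and where, can shift with the animal around it. If you measure only where an effect used to be, you can never discover that its range has changed.

It may seem that old mice without estradiol will have nothing to measure outside the head. In fact they can support extracranial as well as brain metastases, even when ovariectomized, though why is an open question. FGFR1 knockdown can also reduce or delay that extracranial disease. The evidence is mostly from one line, but yours is of the same type. You could call a systemic dependency brain-specific, having discarded the organs that would have corrected you.

Before starting, drop the assumption that estrogen dependence in young mice carries over, and expect body metastases in most or all of your scrambled controls. Make head and body signal separate outcomes, and test the knockdown against each. Examine the other organs ex vivo, and confirm head signal by blinded counts of parenchymal lesions. Allow several months for brain disease, with humane endpoints for the systemic burden that may overtake it.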